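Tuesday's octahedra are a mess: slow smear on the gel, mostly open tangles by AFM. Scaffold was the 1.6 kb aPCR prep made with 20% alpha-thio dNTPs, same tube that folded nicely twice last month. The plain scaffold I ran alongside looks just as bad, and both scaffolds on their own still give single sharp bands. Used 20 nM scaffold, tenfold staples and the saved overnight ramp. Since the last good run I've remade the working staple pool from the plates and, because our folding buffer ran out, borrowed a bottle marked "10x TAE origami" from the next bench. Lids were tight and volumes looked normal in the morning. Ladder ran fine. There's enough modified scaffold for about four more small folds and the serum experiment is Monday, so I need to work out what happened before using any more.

My best bet is that the borrowed buffer has little or no magnesium. Plain 10x TAE contains none, and many people add it separately, whatever the label says. Both scaffolds failed and both still run cleanly, so your modified prep is very likely fine. In order, I'd suspect:

1. The buffer. Ask its owner what went in, then make your own, giving 40 mM Tris, 20 mM acetic acid, 1 mM EDTA and 12.5 mM magnesium acetate at 1x, or whatever magnesium level worked last month.
2. The new staple pool. A missed row, wrong plate or dilution slip would also leave open structures. Thaw, mix and spin the plates, then repool against the plate map, checking that each staple ends up at 200 nM in the fold.
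3. The thermocycler. This is much less likely, but check the run log and that nobody has edited your saved ramp.

You can separate these tonight using only plain scaffold. Set up four small folds: Tuesday's pool and a fresh pool, each in borrowed and fresh buffer. Add a fifth with Tuesday's pool and borrowed buffer plus 12.5 mM magnesium. Run them beside bare scaffold on 2% agarose with about 11 mM magnesium in the gel and running buffer, kept cool, and don't use the borrowed bottle for that.

If fresh buffer or added magnesium restores the sharp band, it was the buffer. If only the fresh pool works, it was the pooling. If everything fails, try another thermocycler and any leftover pool from last month.

Keep Tuesday's modified sample, because the strands should still be intact. If magnesium was the problem, bring it up to 12.5 mM and rerun the whole ramp, including the initial melt. If staples were missing, add fresh pool and do the same.

Once the plain control looks right, spend one modified fold and check it by gel and AFM before Monday, leaving three in reserve.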